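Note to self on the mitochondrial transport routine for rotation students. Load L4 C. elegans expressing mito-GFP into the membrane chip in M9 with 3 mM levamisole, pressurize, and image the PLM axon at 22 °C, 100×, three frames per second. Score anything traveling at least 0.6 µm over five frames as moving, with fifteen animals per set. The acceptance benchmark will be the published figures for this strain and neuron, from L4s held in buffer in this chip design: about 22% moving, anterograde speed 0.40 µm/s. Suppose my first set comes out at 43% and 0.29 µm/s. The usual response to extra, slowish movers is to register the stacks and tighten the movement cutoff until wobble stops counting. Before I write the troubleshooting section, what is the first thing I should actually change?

Wobble could give you extra slow movers, so it deserves a look first. But 0.6 µm is a sizeable displacement at 100× in a pressurized animal, and body movement would shift neighboring mitochondria together, which you haven't described. Tightening the cutoff also has a cost. Five frames span about 1.33 seconds, so your rule already demands a burst of 0.45 µm/s, slightly above the benchmark speed. A stricter rule would discard real runs, lowering the moving fraction and raising the mean speed. You could land on the published figures whatever caused the discrepancy.

That arithmetic also suggests your 0.29 µm/s includes pauses or slower stretches. If the benchmark counts only active runs, this could explain the speed gap, although averaging speed differently would not double the moving fraction. Sampling noise is an unconvincing explanation for a doubling across fifteen animals, and 22 °C is an ordinary imaging temperature.

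Strain, neuron, stage and chip design all match, but the benchmark animals were held in buffer, and yours are in 3 mM levamisole. That is a cholinergic agonist that causes sustained muscle contraction and can alter neuronal physiology, while mitochondrial transport is sensitive to calcium and energy state. Slower transport would be unsurprising. A larger moving fraction is less expected, so I can't claim the drug explains both numbers. Still, your figures could be accurate measurements of drugged worms, and students would then be tuning their analysis to match a condition they never reproduced. The membrane is designed to immobilize the animal by itself, so the drug should be dispensable.

I am confident about what to change first, though only moderately confident that it will close the whole gap. Leave out the levamisole and image fifteen animals in plain M9, keeping acquisition and scoring unchanged. Before judging that set against the benchmark, confirm that your definitions of moving and speed match the published ones.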